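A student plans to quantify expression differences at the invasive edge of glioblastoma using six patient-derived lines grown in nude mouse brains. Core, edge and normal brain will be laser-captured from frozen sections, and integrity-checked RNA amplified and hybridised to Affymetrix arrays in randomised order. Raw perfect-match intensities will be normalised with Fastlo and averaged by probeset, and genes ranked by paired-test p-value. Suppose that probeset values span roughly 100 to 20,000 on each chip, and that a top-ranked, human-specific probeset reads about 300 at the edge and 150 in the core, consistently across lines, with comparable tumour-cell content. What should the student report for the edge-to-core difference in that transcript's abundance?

The measured ratio is 300/150, or twofold. The choice of normalisation is unlikely to alter this much, because reasonable routines make broadly similar adjustments to comparable chips. However, Fastlo only aligns intensities between arrays. It does not remove the optical background and nonspecific hybridisation included in raw perfect-match values.

That matters here because the lowest probesets read about 100, suggesting that background supplies much of the core signal. Subtracting 100 gives 200/50, or roughly fourfold. This estimate is unstable, since background varies by probe: a value of 75 would give threefold, and 125 would give sevenfold. Adding background to both readings pulls their ratio towards one, so the consistent direction remains credible while the size is understated.

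The student should report that the transcript is consistently higher at the edge, with a twofold difference in uncorrected signal that probably underestimates the difference in abundance. The true change could be around fourfold, but quoting a figure requires background-corrected analysis and preferably human-specific RT-qPCR.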